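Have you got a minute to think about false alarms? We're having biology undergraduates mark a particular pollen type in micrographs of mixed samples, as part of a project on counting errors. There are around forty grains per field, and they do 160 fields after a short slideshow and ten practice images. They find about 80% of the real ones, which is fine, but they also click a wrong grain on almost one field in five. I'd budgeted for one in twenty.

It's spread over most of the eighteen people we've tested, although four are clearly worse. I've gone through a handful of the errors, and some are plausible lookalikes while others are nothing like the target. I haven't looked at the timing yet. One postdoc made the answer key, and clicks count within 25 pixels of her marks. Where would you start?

I'd start with the answer key. One person checking about 6,400 grains will miss some targets, and your students would be penalised for finding them. Pool the false alarms by grain and rank them by how many people clicked each. Have a second expert classify crops of the popular ones blind, mixed with accepted targets and nontargets, then correct the key and rescore.

Popular grains that really are wrong are your lookalikes, and point to thin training. Show them beside the target with the distinguishing features labelled, then give 30 to 40 practice fields with immediate feedback and a pass mark. Include some empty fields, so people learn that finding nothing is acceptable.

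For the errors that look nothing like the target, overlay the clicks and the key on the images. Clicks on the edge of a real target mean that 25 pixels is too tight, so score by grain outline instead. A consistent displacement suggests a scaling or coordinate error. Check too whether a double click counts as a hit plus a false alarm, and whether people can undo a slip.

Then look at timing, particularly for the worst four. Fast, scattered errors that increase late in the session suggest rushing or fatigue, which breaks every 40 fields should help. High hits with high false alarms suggest that they click whenever unsure, so tell them what to do with doubtful grains. Low hits with high false alarms from the start suggest that they never learned the target. I wouldn't exclude them on error rate alone, since that's what you're studying.

Try any changes on four or five new students, keeping their data separate. If the rate survives a checked key and better training, revise the budget. One wrong click in five fields is only about 0.5% of grains, which is believable for novices and may simply be your result.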